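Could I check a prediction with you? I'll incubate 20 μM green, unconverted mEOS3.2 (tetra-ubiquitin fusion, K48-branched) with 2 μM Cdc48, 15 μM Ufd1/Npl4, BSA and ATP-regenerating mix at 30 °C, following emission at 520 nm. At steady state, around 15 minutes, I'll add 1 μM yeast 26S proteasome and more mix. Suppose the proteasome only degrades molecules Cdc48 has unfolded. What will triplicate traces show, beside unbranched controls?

Let's draw two pools, folded and bright on the left, unfolded and dark on the right. Cdc48 with Ufd1/Npl4 recognizes the K48 chains and moves substrate rightward. Because we haven't photoconverted the mEOS, its backbone is intact, so it can refold around its chromophore and shine again. That gives us a return arrow, and with tenfold more substrate than Cdc48, we expect a plateau where unfolding balances refolding. Now we add the proteasome as an irreversible exit from the dark pool.

Could we lose more signal without cutting anything? The first drop is exactly that, but the second is harder to explain that way. If 1 μM proteasome merely held unfolded chains, it would trap roughly 1 μM substrate, or 5% of our total. A sustained loss well beyond that points to turnover. Bleaching would show in the unbranched controls, and substantial irreversible misfolding would already have prevented a plateau. A gel of the endpoint would confirm cleavage directly.

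We might also wonder whether proteasomal deubiquitinases strip the chains and let the signal recover. Rpn11 acts mainly on substrate already committed to degradation. Any Ubp6 present could let some molecules escape, but it would have to outrun repeated rounds of unfolding and capture to reverse the trend. Some residual fluorescence is the likelier consequence.

So we expect the branched triplicates to fall in two stages. Emission first drops to a partial plateau by about 15 minutes. After the addition, we see a small dilution step and then a renewed, sustained decline as degradation competes with refolding, slowing as usable substrate runs out and probably stopping above zero. The unbranched controls, lacking the K48 chains needed for efficient Cdc48 recruitment, should stay nearly flat apart from the same dilution step.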